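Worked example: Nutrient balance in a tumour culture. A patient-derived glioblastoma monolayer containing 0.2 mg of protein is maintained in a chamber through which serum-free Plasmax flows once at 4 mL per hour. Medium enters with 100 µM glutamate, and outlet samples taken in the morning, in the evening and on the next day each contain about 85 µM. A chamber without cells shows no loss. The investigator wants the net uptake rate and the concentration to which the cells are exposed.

The choice of calculation depends on whether glutamate remains available. In a dish fed once daily, established cultures of this kind can consume the whole supply in roughly 3 hours and go without for the other 21. A day-old sample then measures only what was provided. Laboratories differ on how readily this happens, so residual glutamate should be checked in one's own system.

Here the medium is continuously renewed, and the outlet holds steady at 85 µM. The cells never run short, and the standard steady-state balance is appropriate:

Net uptake = (inlet concentration − outlet concentration) × flow rate ÷ cell protein.

Because 1 µM equals 1 nmol per mL, each millilitre loses 15 nmol on its way through. At 4 mL per hour, the culture removes 60 nmol per hour, or 300 nmol per hour per mg of protein. The empty chamber shows that no background subtraction is needed. Exposure is reported as continuous, with the bulk medium between about 85 and 100 µM throughout the day.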